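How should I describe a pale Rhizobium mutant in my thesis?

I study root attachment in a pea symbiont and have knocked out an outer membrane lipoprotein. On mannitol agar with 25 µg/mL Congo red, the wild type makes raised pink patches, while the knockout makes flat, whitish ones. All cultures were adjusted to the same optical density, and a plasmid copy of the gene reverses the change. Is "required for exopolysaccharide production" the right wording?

For now, describe the patches and leave their cause open. Losing an envelope protein can make Congo red inhibitory at ordinary staining doses, and a sparse patch looks pale even if each cell makes normal exopolysaccharide (EPS). Matching optical density only equalizes the start, and your plasmid would repair either defect.

Spread tenfold dilutions of all three strains on your agar with and without dye, in triplicate. Counts matter because a dense patch can hide substantial losses. For each strain, divide colony-forming units per mL on dye by the value on plain agar. A knockout ratio well below the wild type's shows sensitivity.

Next, try separate plates with 50 µg/mL calcofluor white and 20 µg/mL trypan blue. These doses come from Myxococcus, so check that your strains grow equally and a known EPS-deficient strain stains poorly. If the wild type does not bind a dye, that dye tells you nothing.

Weak signals with both stains and comparable growth support "reduced EPS." Normal signals with poor survival support "Congo red sensitive, with no detectable EPS defect," although plates can miss modest changes.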